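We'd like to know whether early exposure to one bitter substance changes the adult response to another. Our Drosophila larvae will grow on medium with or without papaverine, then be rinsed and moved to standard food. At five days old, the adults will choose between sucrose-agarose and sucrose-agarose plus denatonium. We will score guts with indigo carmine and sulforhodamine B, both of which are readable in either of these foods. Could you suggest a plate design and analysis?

Use the ordinary dye swap. The reason to drop it arises when papaverine is in a dyed food, where it appears that indigo carmine becomes less visible over time and meals could be missed. Your animals meet papaverine only in the larval medium. Neither adult test food contains it, and both dye arrangements give scorable flies, so the swap can do its job of balancing dye preference.

1. Prepare one base of 200 mM sucrose and 0.75% agarose. Divide it and add your chosen denatonium concentration to one half.
2. Divide each half again, coloring one portion with 0.5 mg/mL sulforhodamine B and the other with 0.25 mg/mL indigo carmine. You now have four foods.
3. For each rearing group, set up half the plates with red denatonium against blue sucrose and half with blue denatonium against red sucrose.
4. Match the groups for age, sex and starvation time, and run both groups with both arrangements in every session. That keeps day-to-day variation from posing as an effect of rearing.
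5. Give the flies two hours to feed at 25°C in the dark. Freeze them, dissect the abdomens and score color without knowing the rearing group.
6. Translate the colors back into foods. For each plate, subtract the denatonium-only flies from the sucrose-only flies and divide by all that fed, including mixed feeders. Note the proportion unfed as well.
7. Average the two arrangements with equal weight within each group. A liking for one dye raises the index in one arrangement and lowers it in the other, which is why you want both.

Treat plates as your replicates, and answer your question by comparing the swap-averaged denatonium avoidance of the papaverine-reared flies with that of the controls.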